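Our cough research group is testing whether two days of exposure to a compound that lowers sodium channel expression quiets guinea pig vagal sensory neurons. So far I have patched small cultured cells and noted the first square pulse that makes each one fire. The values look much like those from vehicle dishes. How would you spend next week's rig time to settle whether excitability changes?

Test every cell with ramps as well as steps. Sudden pulses can trigger one spike before sodium channels inactivate, concealing a deficit that slower input may expose.

From −60 mV, apply 1 s ramps in 10 pA increments until firing is reliable, capped at 1 nA provided most controls fire sooner. Then count spikes during 1 s steps at one through four times the smallest effective step.

Compare the ramp current needed and the fraction responding. Keep cells that fire only to steps, censored at the cap, since they may be your most affected neurons.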